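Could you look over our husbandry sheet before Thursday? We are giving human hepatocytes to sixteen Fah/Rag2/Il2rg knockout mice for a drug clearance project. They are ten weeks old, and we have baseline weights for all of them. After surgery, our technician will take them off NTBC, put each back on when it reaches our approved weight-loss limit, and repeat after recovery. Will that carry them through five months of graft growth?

Keep weighing each animal and restoring NTBC at your approved limit. Your recipients are mice, which deteriorate over weeks, so weight gives adequate warning.

Rescue by weight tends to come too late in Fah-deficient rats, where injury advances quickly and weight reflects it poorly. For them, I would fix the dates in advance, alternating 7 days at 0.2 mg/L with 4 days at 5 mg/L from a week before surgery.

Your sheet can stand. Act sooner on clinical signs, and follow the grafts with serum human albumin.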